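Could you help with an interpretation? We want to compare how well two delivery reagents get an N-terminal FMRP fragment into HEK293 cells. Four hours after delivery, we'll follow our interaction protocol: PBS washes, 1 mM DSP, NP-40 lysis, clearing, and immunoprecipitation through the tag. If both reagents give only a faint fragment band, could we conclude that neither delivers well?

You would be judging the contents of a whole cell from one fraction of it. That gives a low answer whenever the target moves into the portion you throw away. Some engineered bacteria, for instance, seem to make almost no fluorinated sugar phosphate if you analyse only the cells. Most is in the medium, possibly having leaked through damaged membranes.

In your case, the place to look is the clearing pellet. Most of this fragment goes there after 0.5–1 mM DSP, probably because crosslinking joins its RNA-protein assemblies together. Even excellent delivery could give faint bands, and you might reject two good reagents.

For the delivery comparison, include a sample without DSP and blot its total lysate. For the interaction protocol, cut the dose about a hundredfold, since the fragment remains soluble at 1–10 µM. Try 10 µM for 30 minutes at room temperature, then quench with 20 mM Tris for 15 minutes. Bracket that with doses from 0.5 to 100 µM, as even a series reaching down to 50 µM would stop short. Compare equal cell equivalents of pellet and supernatant on reducing blots, and adopt the highest dose at which their ratio still matches the untreated sample.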